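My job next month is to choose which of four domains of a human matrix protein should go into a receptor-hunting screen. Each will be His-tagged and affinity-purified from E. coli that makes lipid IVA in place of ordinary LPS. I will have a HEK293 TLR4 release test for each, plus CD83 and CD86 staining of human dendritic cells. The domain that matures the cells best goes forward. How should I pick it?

Each staining value will come from the domain plus whatever accompanies it out of the bacteria. Protein from this host passes a TLR4 test yet raises CD83 and CD86, and strongly activates THP-1 reporters with added TLR4, MD2 and CD14. I could end up screening the dirtiest domain.

So I need those reporters. Their parent line won't serve, since it responds weakly to this background while sensing synthetic TLR2 ligands well. I'll save some of each domain untreated, treat some with polymyxin B resin, and check recovery and function. Then I'll compare each pair at equal protein concentrations, or I might mistake lost protein for cleaner protein. Buffer, ultrapure LPS and lipopeptide will be my controls.

The resin strongly reduces reporter activity, but that is known for one protein on one clone, and dendritic cell responses after treatment are an open question. I'll therefore do the staining with treated material too. If a domain stays active, I'll have it made in mammalian cells, and I'll nominate it only if that version also works.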